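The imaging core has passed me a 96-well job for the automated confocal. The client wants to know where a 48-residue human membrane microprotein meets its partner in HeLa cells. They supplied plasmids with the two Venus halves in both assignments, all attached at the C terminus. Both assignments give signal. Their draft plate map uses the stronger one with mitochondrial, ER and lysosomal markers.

I am redrawing that map so both assignments meet every marker. A Venus half can obstruct a microprotein's targeting signal in human cells too, so the stronger pair might lack a compartment that the weaker one reveals. Imaging thousands of cells would only repeat that omission. I will request N-terminal fusions and add a DNA dilution series, since tagged end and abundance can also alter destination. The software must score each condition separately, and I will report disagreements and recommend staining the untagged protein.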